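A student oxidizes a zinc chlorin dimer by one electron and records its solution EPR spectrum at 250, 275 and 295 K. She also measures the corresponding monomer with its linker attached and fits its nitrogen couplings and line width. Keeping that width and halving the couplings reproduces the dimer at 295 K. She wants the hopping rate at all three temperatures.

Does her fit establish fast exchange and negligible protons?

No. Averaging unresolved proton couplings narrows lines, which can offset broadening from finite hopping. Nitrogen-only exchange simulations may still fail.

What should she measure and add?

She should record frozen-solution proton ENDOR, confirm that monomer and dimer match, and exchange the largest isotropic couplings alongside nitrogen.

Which width should she use?

She should refit the monomer's residual width at each temperature, with protons included and exchange negligible, then fix it and fit only the rate. Evidence is thin, so she should compare fits without protons.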